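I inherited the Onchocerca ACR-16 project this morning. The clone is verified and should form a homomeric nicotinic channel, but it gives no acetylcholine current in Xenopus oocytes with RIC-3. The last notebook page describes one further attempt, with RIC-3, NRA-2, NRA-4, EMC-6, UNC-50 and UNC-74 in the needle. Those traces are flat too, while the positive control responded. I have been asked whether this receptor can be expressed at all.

What stands out is that the extra helpers were only ever injected together. That leaves each of them an open candidate, because a pool can abolish the current that one member would support. An incomplete set of overexpressed helpers might disturb assembly, or the extra RNA might compete for translation.

I'll return to receptor plus RIC-3 and make three more mixes, adding only NRA-2, only NRA-4 or only EMC-6. The NRA proteins get separate tubes despite being considered partners. Each oocyte receives 12.5 ng per cRNA in 50 nL, and the positive control stays.

I want 12 to 15 cells per mix, challenged with 100 µM acetylcholine on matching days through at least day three. Success may mean just tens of nanoamperes.

This approach rests largely on one receptor, so I'll repeat any hit in fresh oocytes. Only then will I add another helper, retaining it if the current exceeds my best single addition. If no single works, pairs come next, with unrelated cRNA equalizing the load.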